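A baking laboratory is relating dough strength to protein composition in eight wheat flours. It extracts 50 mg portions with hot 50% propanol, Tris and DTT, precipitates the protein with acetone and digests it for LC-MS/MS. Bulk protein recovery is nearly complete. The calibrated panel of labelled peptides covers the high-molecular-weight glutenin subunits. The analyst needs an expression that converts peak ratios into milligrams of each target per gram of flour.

A flour portion of m milligrams, containing C mg/g of a target, holds C × m micrograms of it. For a molecular mass of M kDa, that is C × m/M nanomoles. If a fraction R survives extraction, precipitation and digestion, the measured amount is n = R × C × m/M.

R would be a concern for the salt-soluble amylase/trypsin inhibitors. Despite good bulk yield, this workflow tends to give lower inhibitor totals than mild ammonium bicarbonate, missing some 0.19, 0.53 and WASI while gaining nothing for CM types. Reports are mixed, so anyone measuring those should compare both extractions in replicate.

Here, however, every target is a glutenin subunit. DTT breaks the disulfide bonds linking these subunits, and hot aqueous propanol dissolves them, so the existing preparation is appropriate.

Proceed with the ordinary recovery and digestion checks. Convert each specific peptide's peak ratio to nanomoles through its calibration, and scale to the whole extract to obtain n. With R near one, report C = n × M/m.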